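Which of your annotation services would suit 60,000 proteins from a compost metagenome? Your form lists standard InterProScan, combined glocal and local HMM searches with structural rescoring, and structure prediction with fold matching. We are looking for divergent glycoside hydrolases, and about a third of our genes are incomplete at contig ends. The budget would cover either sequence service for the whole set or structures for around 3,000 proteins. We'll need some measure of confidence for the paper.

I would use the combined glocal and local HMM searches with structural rescoring on all 60,000 proteins. Glocal searches align the whole domain model, which helps establish that a weak match is a complete domain, while local searches recover genes cut off at contig ends. Rescoring then helps separate conservation of the fold from incidental similarity.

Before ordering, confirm that the library covers the glycoside hydrolase families you care about and which have structures for rescoring. Supply your gene caller's partial flags so that fragments are not penalized for missing sequence, and ask for each search's E-values and model coverage as well as the combined score.

Run dbCAN yourself alongside it, since it is free and reviewers will expect CAZy family assignments. The usual thresholds are an E-value below 1e-15 and model coverage above 0.35. Convincing rescored hits that miss those thresholds are good divergent candidates, especially if they retain the catalytic residues or lie near other carbohydrate utilization genes.

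For the paper, report complete and partial domains separately. Ask for error rates at your chosen cutoffs for each search type, estimated from known hydrolases and unrelated proteins, including artificially truncated copies. If the service uses HMMER2 glocal and HMMER3 local, expect HMMER3 to need the stricter cutoff, because its wrong hits tend to look more significant after rescoring. The resulting confidence applies to family membership, as substrate specificity often varies within a family and needs an assay.

Standard InterProScan would be better if you mainly wanted broad functional annotation of the community, but its curated thresholds can miss remote members. Structure prediction can reach more distant relatives and would be the choice if you already had a shortlist. Here it would cover only 5% of the set, and common folds such as the TIM barrel say little about activity on their own.

You can still get much of that benefit afterwards by running your best 50 to 100 complete candidates through ColabFold and Foldseek at little cost. Cluster them at about 90% identity first to avoid modelling near duplicates.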